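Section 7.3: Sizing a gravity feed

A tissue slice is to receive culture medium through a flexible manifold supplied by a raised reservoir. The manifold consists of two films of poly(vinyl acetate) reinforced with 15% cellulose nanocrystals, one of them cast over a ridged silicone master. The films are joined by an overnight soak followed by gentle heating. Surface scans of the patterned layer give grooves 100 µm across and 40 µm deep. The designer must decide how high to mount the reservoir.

The customary calculation inserts the scanned depth into the duct equation, but that depth does not survive assembly. A film that has merely been cast and peeled retains roughly 25–50% of it. Even a halving raises the predicted resistance here about sevenfold, leaving the slice underfed.

The remedy begins in fabrication. Before demolding, the dried film and its master are pressed together between PTFE sheets for one hour at 90 °C, and the cover is pressed on its slab. The load is the lowest that lets trial pieces survive bonding. Pressing sacrifices a little initial depth but stabilizes the profile, possibly by densifying the film.

Height h and width w are then read from sections of a bonded manifold. For viscosity μ, length L and flow Q,

ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)].

The reservoir head is ΔP/(ρg), where ρ is density and g is gravitational acceleration. Distorted channels follow this only roughly, so the outflow should be weighed. An implanted version would need channels nearer 50 µm wide, as pressing does not prevent 100 µm channels from collapsing in tissue.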